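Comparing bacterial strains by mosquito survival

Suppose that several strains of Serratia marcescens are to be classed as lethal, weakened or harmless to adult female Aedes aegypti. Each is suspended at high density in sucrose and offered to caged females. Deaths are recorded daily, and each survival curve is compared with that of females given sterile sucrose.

A quick classification can label a strain harmless when it is capable of killing. Females fed a certain attenuated mutant live at least as long as uninfected controls if they have separate drinking water, yet die nearly two weeks sooner without it than with it. With the virulent wild type, water is worth only a few days. The mutant is the less lethal strain under both arrangements, but its apparent degree of attenuation changes greatly.

Offering the suspension alone hides this dependence, and so does supplying water throughout. The sound default is to treat water as an experimental factor. Prepare twice the usual number of females, and assign every strain and the sterile control to two sets of replicate cages. Fit one set with water feeders. Keep age, bacterial density and feeding schedule the same, and compare each strain only with cages from its own set.

Present the two sets of curves in adjacent panels. When a strain falls into different classes in the two panels, record both classes with their conditions.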